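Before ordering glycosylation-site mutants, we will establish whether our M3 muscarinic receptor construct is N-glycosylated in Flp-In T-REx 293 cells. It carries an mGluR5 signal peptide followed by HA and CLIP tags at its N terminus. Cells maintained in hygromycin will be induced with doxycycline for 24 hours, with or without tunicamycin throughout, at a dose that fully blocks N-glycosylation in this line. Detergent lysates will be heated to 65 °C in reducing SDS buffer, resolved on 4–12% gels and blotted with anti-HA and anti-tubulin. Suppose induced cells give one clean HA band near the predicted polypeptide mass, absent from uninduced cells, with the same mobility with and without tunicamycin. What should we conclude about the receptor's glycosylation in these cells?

The band depends on doxycycline, so it very likely comes from the construct. It runs near the polypeptide mass and ignores tunicamycin, which invites the conclusion that the receptor is not N-glycosylated. Yet M3 has several potential sites in its extracellular N terminus, and the signal peptide should deliver them to the ER lumen. Leaving all of them unused would be surprising.

Incomplete inhibition is no explanation, since the dose is fully effective. Leftover glycosylated receptor is also unlikely, because the drug was present throughout induction. A gradient gel might hide one small glycan on a protein of roughly 90 kDa, but several should produce a visible shift. I therefore accept that this particular band probably carries little or no N-glycan.

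If the cells nevertheless make glycosylated receptor, the blot must be missing it. Heating can aggregate receptors, although I would then expect some HA signal high in the lane. The tag concerns me more. HA sits on the luminal side and travels through the Golgi, where its tyrosines, flanked by acidic residues, are plausible targets for sulfation that could block antibody binding. Trimming of the exposed N terminus would have a similar effect. Either could hide mature receptor while leaving visible a pool that never entered the pathway properly.

That explanation requires the core-glycosylated ER intermediate to be scarce, which is possible if it matures quickly. I cannot establish the mechanism from this blot, but selective detection seems at least as believable as a normally trafficked receptor skipping every site. Tubulin only controls for loading and cannot distinguish the two.

I would conclude only that the HA-reactive species shows no detectable N-glycosylation, leaving the receptor as a whole unresolved. Before deciding on mutants, I would label intact induced cells with a cell-impermeant fluorescent CLIP substrate and scan a gel of the lysate, unheated, with and without PNGase F. I expect a broader, slower band that drops on digestion. I am only moderately confident of that outcome, but quite sure that the HA blot alone cannot justify abandoning the mutants.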